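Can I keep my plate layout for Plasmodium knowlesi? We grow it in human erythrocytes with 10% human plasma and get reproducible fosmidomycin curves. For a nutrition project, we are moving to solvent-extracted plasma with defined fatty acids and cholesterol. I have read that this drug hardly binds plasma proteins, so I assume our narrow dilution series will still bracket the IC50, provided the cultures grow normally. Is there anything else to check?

Move the series down and widen it. Protein binding is only one way for plasma to affect potency. P. falciparum can phosphorylate prenols from its surroundings and attach them to proteins, which matters once fosmidomycin restricts its own synthesis. A medium with just 10% plasma offers enough, probably as geranylgeraniol, that extracting the lipids drops the IC50 to around a third. Drug-free growth won't reveal this. The estimate has a narrow basis even in falciparum, so test it in your species:

1. Keep a whole and an extracted portion from every donor.
2. Remove solvent by dialysis, and give the extracted medium 30 µM each of palmitate and oleate, plus 6 µM cholesterol.
3. Set C to your old IC50 divided by three. Use doubling concentrations from C/16 to 16C, extending until you see both plateaus.
4. Run both media simultaneously and take the geometric mean of the donors' whole/extracted IC50 ratios.
5. Include a higher-ranging series with 5 µM geranylgeraniol. A clear rise in IC50 indicates that your parasite can salvage it.

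Don't count either extracted plasma or lipid-rich albumin as a zero-salvage control. Extraction may be incomplete, red cells may contribute, and the albumin carries geranylgeraniol itself.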